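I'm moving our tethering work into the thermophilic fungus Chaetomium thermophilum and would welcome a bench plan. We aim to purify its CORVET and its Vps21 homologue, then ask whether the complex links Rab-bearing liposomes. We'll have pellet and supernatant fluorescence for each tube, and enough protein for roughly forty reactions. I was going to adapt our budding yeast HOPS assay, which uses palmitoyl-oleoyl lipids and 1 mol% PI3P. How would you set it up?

Your most important change is the membrane. Budding yeast CORVET needs high PI3P and a suitable lipid background, whereas HOPS is far more tolerant. A HOPS recipe can therefore hide a perfectly active complex. This isn't established for Chaetomium, so treat the yeast conditions as the first thing to try.

1. Prepare lipids containing 10 mol% PI3P. For the yeast complex this works better than 1 or 5 mol%, though it is no exact optimum.

2. Supply the remainder, in mol%, as 37.6 dilinoleoyl PC, 18 dilinoleoyl PE, 18 soy PI, 4.4 dilinoleoyl PS, 2 dilinoleoyl PA, 8 ergosterol, 1 dipalmitoyl CDP-diacylglycerol and 1 fluorescent PE. Leave nothing out. Even with plenty of PI3P, yeast CORVET fails on the palmitoyl-oleoyl equivalent and on dilinoleoyl PC/PE alone, and which extras it requires is unresolved.

3. Extrude 100 nm liposomes and add one prenylated, GTP-loaded Rab per 1,000 lipids. Reserve some without Rab.

4. Incubate 0.17 mM lipid with 100 nM CORVET for 10 minutes at 27 °C, remembering that these are yeast settings. Run buffer-only and Rab-free controls alongside.

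5. Spin, then divide pellet fluorescence by total fluorescence. Only signal above both controls counts as Rab-dependent tethering.

6. If you would prefer 1 mol% PI3P, make that version of the same background with 46.6 mol% PC. Compare the two using one protein preparation, with replicates and both controls at each level. This tells you whether extra PI3P helps. It cannot tell you whether the complex recognises PI3P or simply needs strong negative charge on a loosely packed surface.

If neither level works, check lipid quality, Rab loading and complex integrity, bearing in mind that this species may need other conditions. If both tether equally and clearly above controls, keep the lower level in this background. If 10 mol% is clearly better, or you skip the comparison, proceed with 10 mol%.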